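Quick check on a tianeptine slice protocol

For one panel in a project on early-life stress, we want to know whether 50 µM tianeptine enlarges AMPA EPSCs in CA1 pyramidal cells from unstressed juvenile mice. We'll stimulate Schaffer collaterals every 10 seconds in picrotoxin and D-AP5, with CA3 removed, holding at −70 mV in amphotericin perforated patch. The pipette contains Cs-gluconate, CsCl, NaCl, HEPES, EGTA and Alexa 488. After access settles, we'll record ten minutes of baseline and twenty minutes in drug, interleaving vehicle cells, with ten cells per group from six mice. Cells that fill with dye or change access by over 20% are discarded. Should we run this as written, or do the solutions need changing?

If the EPSC grows, we need to know what besides tianeptine could have enlarged it. The obvious candidate is continuing perforation, since falling access resistance makes currents look bigger. But we wait for access to settle, reject changes above 20%, and interleave vehicle cells that should share any remaining drift. Stimulation at 0.1 Hz is unlikely to potentiate the pathway, particularly with NMDA receptors blocked.

We could also be seeing a circuit effect, because tianeptine activates mu opioid receptors and can quiet interneurons. Picrotoxin already removes the fast inhibitory current that would contaminate our measurement, while removing CA3 limits recurrent bursting. With D-AP5 at −70 mV, the response should be essentially an AMPA current. We won't know whether an increase arises presynaptically or postsynaptically, but this panel only asks whether there is one.

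A flat result would make us wonder whether the pipette solution had disabled the signalling needed for enhancement. In whole-cell recording, washout and calcium buffering by EGTA would deserve attention. Amphotericin pores, however, pass small monovalent ions while excluding EGTA and retaining ATP, GTP and kinases, so we have no reason to add nucleotides or remove the chelator. Accidental rupture would undo that protection, and Alexa 488 entering the cell reveals exactly that. Caesium does enter and helps the clamp, and any chloride shift matters little with GABA-A receptors blocked.

That leaves exposure and sampling. Fifty micromolar is a generous concentration, and twenty minutes allows reasonable time for an acute effect. Ten cells per group from six mice, each normalised to its own baseline, is sensible for detecting a clear enlargement.

We should run it as written, with the solutions unchanged. I'm confident it is a fair test of whether 50 µM tianeptine enlarges these EPSCs.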